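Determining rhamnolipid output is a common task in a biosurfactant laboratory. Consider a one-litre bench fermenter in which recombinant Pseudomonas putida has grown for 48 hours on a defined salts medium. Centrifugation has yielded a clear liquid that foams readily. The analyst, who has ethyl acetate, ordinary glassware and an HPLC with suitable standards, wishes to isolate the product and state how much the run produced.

The most consequential choice is the extraction pH. Protonated rhamnolipids favour ethyl acetate, which suggests that extra acid can do no harm. However, pH also governs the interphase, a layer between the liquids that may withstand centrifugation. It is thought to consist of proteins and peptides that retain product. In minimal medium it is slight near pH 3 and larger in both strongly acidic and near-neutral mixtures. Under mildly alkaline conditions, a clear solvent layer may never separate.

With a substantial interphase, expect to lose something like half the product, even though almost none stays in the water. A second extraction of that water is therefore no remedy. Work as follows.

1. Use minimal medium where possible, and put aside some supernatant for assay.
2. Bring 100 mL to pH 3.0 with HCl. If the reading falls lower, restore it with NaOH before continuing.
3. Add 20 mL of ethyl acetate and agitate at about 250 rpm for 30 minutes at room temperature.
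4. Centrifuge and examine the boundary. Measure both phases, as part of the solvent will have dissolved in the water.
5. Remove the clear upper layer, and store any interphase until the product is accounted for. Rinsing it with fresh solvent may help, but has not been validated.
6. Determine concentrations by HPLC and multiply by volumes to find the starting mass S, aqueous mass A and organic mass O.
7. Calculate recovery as O/S and removal as (S − A)/S. Judge the extraction by recovery. The gap between them estimates the trapped fraction, while S divided by sample volume gives the culture's titre.

A fall in aqueous protein during extraction offers supporting evidence, since it tends to follow interphase size.

The pH target rests on limited evidence, and trapping has been inferred rather than directly shown. With a new strain, a new medium or a stubborn interphase, compare triplicates at pH 2, 3, 4 and 5 for organic recovery and boundary clarity. In peptide-rich media, no pH may give a clean separation.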